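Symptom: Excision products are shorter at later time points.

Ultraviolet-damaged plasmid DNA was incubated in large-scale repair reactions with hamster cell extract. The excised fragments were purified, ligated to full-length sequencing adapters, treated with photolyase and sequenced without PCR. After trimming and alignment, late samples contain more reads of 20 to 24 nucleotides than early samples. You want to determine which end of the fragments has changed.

Most people would first compare the aligned ends between time points, and that is correct here. Short reads warrant extra care in amplified libraries, where mispriming on unligated fragments causes adapter-like insert bases to be trimmed away. These libraries had no PCR, so there is no reason to discard reads followed by the adapter's first three bases.

Group reads by length and time, then plot dipyrimidine frequency from each end. The end that moves closer to the lesion peak has shortened. Consider degradation after excision before concluding that the incision moved.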